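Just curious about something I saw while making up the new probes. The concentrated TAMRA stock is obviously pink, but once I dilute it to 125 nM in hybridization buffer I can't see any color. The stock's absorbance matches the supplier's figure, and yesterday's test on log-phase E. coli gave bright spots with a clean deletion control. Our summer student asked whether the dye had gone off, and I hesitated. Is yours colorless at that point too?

Colorless is exactly how 125 nM TAMRA should look, and your dye is fine. With an extinction coefficient of roughly 90,000 per molar per centimeter, its absorbance is about 0.01 over a centimeter. It therefore absorbs only 2 to 3% of the light even at its peak, too little to notice in a tube. A 100 µM stock is 800 times as concentrated, hence the pink.

Your absorbance reading and yesterday's bright spots confirm that the probe is working. You can tell your student that seeing color requires a dye to remove a noticeable share of the light, whereas fluorescence is detected against a dark background and takes far less dye.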